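Dear colleague,

A reporter gene can yield less protein merely because a DNA-nicking enzyme has been sent to it. Nobody knows why. People installing stop codons by prime editing therefore tend to overestimate their success if their only control uses a guide that never brings the editor to the gene.

Likewise, tiny lipid-protein disks used to deliver a signal to mouse blood progenitors can increase cell numbers while empty, again for unknown reasons. Compare loaded disks with buffer, and the cargo collects the credit. Both controls take away much more than the feature being tested. Now consider your proposal.

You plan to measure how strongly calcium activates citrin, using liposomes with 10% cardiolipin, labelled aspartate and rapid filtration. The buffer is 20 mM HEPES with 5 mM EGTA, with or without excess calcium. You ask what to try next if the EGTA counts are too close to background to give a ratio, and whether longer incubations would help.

Your baseline also removes a whole agent, so whatever that agent does in passing will be scored as its specific action. Calcium binding to the sensor corresponds to the edit or the cargo. Calcium balancing the charge on cardiolipin corresponds to the nick or the disk. Longer counting or incubation would leave those confounded, and you could report enormous activation where there is none.

In buffer this dilute, chelating calcium without a substitute can abolish transport, apparently because the liposomes become unstable. You can't make an empty calcium ion, so you need a stand-in, and magnesium is known to serve for citrin. Reconstitute afresh with 5 mM EGTA and about 3 mM MgCl₂, keep magnesium in the washes, and assay both conditions at about 1.5 mM free magnesium. Expect the rates to converge. Include the transport domain alone, since any stimulation it shares cannot come from the sensor.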